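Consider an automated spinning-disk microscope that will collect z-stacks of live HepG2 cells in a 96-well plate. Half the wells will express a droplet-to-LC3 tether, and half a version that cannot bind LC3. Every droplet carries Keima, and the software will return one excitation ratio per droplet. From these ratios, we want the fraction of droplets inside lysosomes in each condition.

Begin with how a droplet comes to score positive. Orient the ratio to rise with acidity and choose a cutoff, one candidate being the 99th percentile in neutralized cells. Let f be the fraction of droplets inside lysosomes. Enclosed droplets pass at a rate s and free droplets at a rate b, so the overall positive fraction is

p = fs + (1 − f)b.

Reading p as f assumes that s is near one and b near zero. Yet tethering in HepG2 cells lowers acidity signals in lipid-containing lysosomes. If, as seems likely, those lysosomes really are less acidic, the reporter responds more weakly and s can fall well below one.

We therefore need to measure s. Add tagged LAMP1 and a neutral lipid stain in separate channels, and classify droplets as fully enclosed or free. Do not require LysoTracker staining, which itself depends on acidity. The passing fractions of the two classes give s and b for each condition. Afterwards, clamp at pH 4.5 to test whether the failing droplets carry responsive reporter. The clamp also acidifies free droplets, so only unclamped values enter the equation.

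If s is low, the first estimate to try is simply enclosed droplets divided by all droplets. An alternative follows from collecting terms:

p − b = f(s − b),

f = (p − b)/(s − b).

This can serve if the enclosure calls are accurate and s lies well above b. As s approaches b, small counting errors produce large swings in f.

Finally, every term describes droplets still in the cell. Tethering also drives triglyceride out by lysosomal exocytosis, which neither estimate recovers. Assay triglyceride in cells and medium from matched wells after six serum-free hours.

Accept p as delivery only if s is near one in both conditions and export is negligible. Otherwise report p as the acidified fraction, with the estimate of f and the export beside it.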